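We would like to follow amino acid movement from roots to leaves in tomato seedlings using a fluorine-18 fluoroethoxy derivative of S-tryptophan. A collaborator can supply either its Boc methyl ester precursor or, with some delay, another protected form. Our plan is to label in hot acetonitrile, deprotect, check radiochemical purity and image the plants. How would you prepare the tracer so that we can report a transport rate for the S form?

A rate reported straight from those images could describe a mixture of S and R, even with perfect radiochemical purity. In tyrosine-type tracers, heated labeling leaves Boc methyl esters nearly racemic, probably because of base, and a mild tosylate eluent does not prevent it. Tryptophan may behave differently, but that is good reason to check yours.

Ask your collaborator for the N-trityl tert-butyl ester. It is the best bet from tyrosine chemistry, where it gives essentially one enantiomer, though other differences between precursors may contribute. The second choice is a Boc tert-butyl ester with tetrabutylammonium tosylate elution from a water-rinsed carbonate QMA cartridge. In the tyrosine series, that cuts the loss of enantiomeric excess (ee) from about 20 points to about 10.

Whichever arrives, show first that your chiral HPLC method separates a racemic standard. Then calculate ee = 100 × (S − R)/(S + R) for the precursor and the finished tracer. Poor starting ee points to precursor synthesis, while a fall points to the radiosynthesis.

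Accept the delay for the trityl compound, and confirm the tracer's ee before feeding any seedlings.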